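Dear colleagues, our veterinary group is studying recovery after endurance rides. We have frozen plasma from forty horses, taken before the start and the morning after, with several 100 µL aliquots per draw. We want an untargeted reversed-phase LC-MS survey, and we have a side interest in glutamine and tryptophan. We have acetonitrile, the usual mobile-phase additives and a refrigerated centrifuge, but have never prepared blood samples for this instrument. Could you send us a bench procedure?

The step that deserves most care is making the plasma 1% formic acid by volume before you precipitate it. Going straight to acetonitrile removes protein perfectly well, yet often costs signal and consistency. The working hypothesis is that acid dislodges hydrophobic compounds from carrier proteins before those proteins are discarded.

1. Prepare 10% (v/v) formic acid in water. The amount to add is the plasma volume divided by one less than the stock percentage, which is 11.1 µL for your 100 µL.
2. Add it to thawed plasma, vortex for 30 seconds and stand the tube on ice. Work in small batches so that acid contact is brief and uniform.
3. Follow with about 445 µL of cold acetonitrile and 30 seconds of vortexing.
4. Leave it cold for 30 minutes, centrifuge at 4 °C for 15 minutes at 16,000 × g, and transfer the supernatant.
5. Take your blanks and pooled quality controls through all of these steps.

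The timings and spin are ordinary starting values, but please hold to the acid concentration and sequence. Below about 1% you miss the improvement, and raising it towards 5% gives no more. Acid in the final extract or the mobile phase cannot stand in for it.

Only one laboratory's work supports this, so check it in horses before opening the study tubes. Split a pool into at least five acidified and five untreated preparations, and run both polarities. For every feature, calculate 100 × standard deviation / mean. Accept the acid step if intensity increases, more features come under 30% and 5%, and your essential analytes hold up. Look for intensity gains in both modes and tighter replicates chiefly in positive mode, and disregard a small fall in feature count.

Glutamine and tryptophan can both read lower after acid treatment, so reserve an aliquot for a separately validated assay. For the survey, use a single preparation for every horse and both time points.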